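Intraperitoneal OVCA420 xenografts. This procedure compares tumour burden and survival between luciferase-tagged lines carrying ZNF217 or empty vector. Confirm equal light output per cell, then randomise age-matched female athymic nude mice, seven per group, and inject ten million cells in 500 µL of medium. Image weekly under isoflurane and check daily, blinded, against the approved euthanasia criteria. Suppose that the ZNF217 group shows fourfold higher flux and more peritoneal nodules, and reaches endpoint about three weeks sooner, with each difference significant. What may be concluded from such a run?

The first thing I'd weigh is whether flux faithfully reports tumour burden. Equal output per cell removes the main bias, although depth, ascites and luciferin delivery can still alter the signal in a mouse. Those effects would have to create a fourfold difference in one direction, and they could not also produce extra nodules and earlier endpoints under blinded assessment. Ascites and poorly perfused large tumours would, if anything, tend to understate the heavier burden.

The host is another consideration. Nude mice lack mature T cells but retain NK cells and macrophages, so engraftment and effect size could differ in another strain. However, both groups share the same host and were randomised, so strain cannot be an alternative cause of the difference between them. Even if ZNF217 acted partly by helping cells survive innate immunity, that would be a real effect in this model. It limits how far you generalise, and you don't need a second strain to draw the conclusion.

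Finally, the lines could differ for reasons other than ZNF217. This would be a serious possibility if each came from a single clone, but with the usual pools, made in parallel from the same tagged parent, chance integration effects largely average out and are unlikely to produce so large a difference.

You may conclude that ZNF217 overexpression increases intraperitoneal tumour burden and nodule formation by OVCA420 cells and shortens survival to the humane endpoint, by about three weeks, in female athymic nude mice. The three readouts support one another. Describe this as enhanced peritoneal growth and colonisation, since injection bypasses escape from a primary tumour, and the extra nodules could reflect better survival, attachment or proliferation. Whether endogenous ZNF217 is required, or whether the same holds in patients, remains a separate question.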